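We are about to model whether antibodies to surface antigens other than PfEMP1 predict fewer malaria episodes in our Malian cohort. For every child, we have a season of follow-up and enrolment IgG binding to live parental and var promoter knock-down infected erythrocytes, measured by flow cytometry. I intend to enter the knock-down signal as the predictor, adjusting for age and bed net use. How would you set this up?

Fix the predictor first. Roughly half of knock-down binding may reflect residual PfEMP1, so your model could credit its protection to other antigens. Restain the sera on parental cells (P) alongside either a matched SBP1 knockout or knock-down cells given 10 µg/mL trypsin for 15 minutes at 37 °C, then inhibited and washed (T). Enter background-corrected T for other antigens and P − T for PfEMP1. RIFINs reportedly tolerate this dose, though not 1 mg/mL. Validation is scant, so first check that your PfEMP1 is trypsin-sensitive and that RIFIN and STEVOR survive on a blot.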